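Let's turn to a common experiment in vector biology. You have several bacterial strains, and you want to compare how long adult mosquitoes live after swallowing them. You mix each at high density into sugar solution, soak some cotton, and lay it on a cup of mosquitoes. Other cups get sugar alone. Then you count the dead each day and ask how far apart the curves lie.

Now ask what each mosquito has to drink. The controls have clean water, in their sugar. Everyone else has only a bacterial slurry. You have changed both infection and access to water, and that control cannot untangle them. Perhaps the insects avoid the slurry, perhaps damaged guts need more water, or perhaps thirst keeps them reinfecting themselves. Those ideas are untested.

You might hope the error is equal across strains. But expect water to buy something like a few days with a virulent strain, and possibly several times that with an attenuated one. Withhold it, and a nearly harmless strain can look like a killer.

So, first, put two cotton feeders on your cups, controls too. One carries 10% sucrose with or without bacteria, and the other carries sterile water. Separate them so nothing wicks across.

Second, never let the water run out, and swap it daily. Renew everybody's sugar on the same schedule, with no clean sugar next to the bacteria.

Third, run matching cups without water for every treatment, from the same cohort. If you can afford just one condition, provide water.

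Fourth, show that they are infected either way. At 24 to 48 hours, take about six guts per group from spare cups and plate them on selective agar. You want four or more positives in exposed groups and zero in controls. Count again later for clearance.

Fifth, calculate median survival with water minus median survival without, treatment by treatment. Test the strain-by-water interaction in a survival model that includes cup and cohort, and report each condition on its own.

When extra deaths persist despite water, thirst alone probably isn't the cause. When water helps and gut loads hold steady, think of water stress. When loads fall as well, consider reduced exposure or clearance.

My rough sizes rest on slender evidence and may shift with humidity and feeding schedule, so let your paired cups tell you yours. The effect is not established at low doses, and it doesn't apply to larvae.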